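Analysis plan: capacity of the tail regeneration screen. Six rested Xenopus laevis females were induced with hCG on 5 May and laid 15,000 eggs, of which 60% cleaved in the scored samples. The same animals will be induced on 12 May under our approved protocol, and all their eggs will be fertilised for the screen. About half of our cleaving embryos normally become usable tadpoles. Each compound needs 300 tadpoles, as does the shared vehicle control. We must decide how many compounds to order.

Screen capacity will be calculated from an unchanged egg supply and a reduced cleavage proportion. Females induced again after seven days lay about as many eggs as before, but those eggs tend to fertilise less well. Carrying forward the 60% would suggest room for fourteen compounds and risk leaving groups unfilled.

We will use expected embryos = first-session eggs × 0.65 × first-session cleavage proportion. This gives 15,000 × 0.65 × 0.60 = 5,850 embryos, or about 2,900 tadpoles if our usual survival holds. After reserving the control group, we can commit to eight compounds.

The fall in cleavage is less well established than the steady egg yield and may prove milder, so we will keep a ranked reserve list of compounds. Because individual clutches can fail, each will be kept separate and about 200 of its eggs scored early, before groups are assigned.

A rested female will be fertilised alongside with the same sperm to help distinguish re-induction from a bad day. After several cycles, our own ratio of mean second-session to mean first-session cleavage will replace 0.65.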